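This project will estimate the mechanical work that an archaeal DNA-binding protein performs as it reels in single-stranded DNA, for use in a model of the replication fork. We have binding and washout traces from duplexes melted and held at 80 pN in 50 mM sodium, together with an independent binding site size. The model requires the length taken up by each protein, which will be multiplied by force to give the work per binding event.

An overstretched duplex usually retains both strands, with only one under tension. Protein that joins them redistributes the load and shortens the tether without taking up any DNA. Treating that shortening as uptake would inflate every work estimate in the fork model.

We will therefore begin by fitting bare single strands to x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S), where L is contour length per nucleotide, p is persistence length, S is stretch modulus and kT is 4.11 pN·nm. Complete coupling predicts a drop of x(80) − x(40), about 0.05 nm/nt. A matching amplitude will count as indirect evidence of coupling, and a smaller one will not exclude it.

Next, we will release the complementary segment from a twice-nicked construct, verify the bare tether's elasticity, and repeat under the original conditions. Occupancy at concentration c will be c/(c + koff/kon), with koff from washout and kon = (kobs − koff)/c from the observed binding rate.

Only single-strand amplitudes, corrected for occupancy and measured at several forces, will supply uptake and work. The existing traces may still contribute rate constants.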